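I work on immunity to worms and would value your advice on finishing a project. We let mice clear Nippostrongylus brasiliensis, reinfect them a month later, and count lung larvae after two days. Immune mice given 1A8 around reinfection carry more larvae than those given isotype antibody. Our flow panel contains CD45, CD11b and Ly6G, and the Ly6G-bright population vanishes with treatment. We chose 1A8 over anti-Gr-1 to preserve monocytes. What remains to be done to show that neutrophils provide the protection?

The main thing missing is an eosinophil count. Worm-experienced lungs have strong type 2 inflammation, a setting in which eosinophils can express Ly6G. Your clone spares monocytes, but it may have removed a second granulocyte that could act against larvae.

Start by adding Siglec-F, CD11c, Ly6C, CD3 and CD4 to the panel. Define eosinophils by high side scatter, CD11b, Siglec-F and low CD11c, and look for neutrophils in the remaining CD11b-positive, Ly6C-intermediate fraction. Sort both and inspect cytospins. Keep Ly6G out of either definition, because antibody-coated neutrophils look negative and a Ly6G-negative eosinophil gate misses the susceptible cells.

Next, examine eosinophil Ly6G in reinfected mice that have had no 1A8, setting the threshold with a fluorescence-minus-one sample. There is too little evidence to predict the positive fraction in your infection, and uninfected mice may differ.

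Use counting beads to obtain eosinophils, neutrophils and CD4 T cells per lung. Express each percent loss as 100 × (1 − count with 1A8 / count with isotype). If eosinophils are preserved while larval burden rises, you have support for a neutrophil role.

If they decline, repeat the experiment with anti-CCR3 and its matched control alongside. That treatment must leave neutrophils intact and reduce eosinophils at least as far as 1A8 does, or a negative result will mean little.

Should protection survive anti-CCR3 but weaken with 1A8, neutrophils are again supported. Should both weaken it, eosinophil loss might explain everything, and giving 1A8 to eosinophil-deficient mice can expose a separate neutrophil role. Should neither affect burden this time, neither appears required at the depletion reached, and I would test CD4 T cells and IL-13.

Bear in mind that neutrophils may help recruit eosinophils, so a decline does not prove direct removal. Until you have these answers, say that anti-Ly6G impaired protection and that either or both granulocytes may be involved.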